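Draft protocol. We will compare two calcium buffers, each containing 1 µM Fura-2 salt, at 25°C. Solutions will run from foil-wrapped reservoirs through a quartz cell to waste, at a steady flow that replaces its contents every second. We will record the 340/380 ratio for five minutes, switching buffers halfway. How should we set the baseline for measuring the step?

Comments. A quotient followed over time can mislead if its reference changes independently. In mice given ultraviolet light on one face of the ear, the shaded face loses deep pigment, so comparing faces exaggerates the exposed face's gain.

Fura-2 has a similar weakness in cells, where its two signals can fade unequally, requiring an exponential fitted before stimulation and extrapolated. That drift, however, needs the same dye to remain under observation and age. Here every reading comes from fresh dye with the same brief exposure, so fading cannot accumulate and a constant baseline is right.

1. Subtract the dye-free background at each wavelength, and form the ratio.
2. Average the last minute before the switch.
3. Subtract that value from the settled ratio in the second buffer.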